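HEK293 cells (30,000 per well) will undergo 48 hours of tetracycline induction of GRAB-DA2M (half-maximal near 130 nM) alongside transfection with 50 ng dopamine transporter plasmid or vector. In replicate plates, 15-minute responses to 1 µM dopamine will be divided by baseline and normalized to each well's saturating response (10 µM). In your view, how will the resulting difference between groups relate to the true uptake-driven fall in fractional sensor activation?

I first wonder whether making the transporter could reduce surface sensor expression, so that a weaker response masquerades as uptake. That could affect raw fluorescence or the change over baseline. But each well's responses to 1 and 10 µM come from the same sensor population, so halving that population halves both increments and leaves their ratio unchanged. Background and intracellular sensor fluorescence also cancel, provided I use F/F0 minus one. Expression would have to fall almost into the noise to matter, which seems unlikely with 50 ng of plasmid.

Next I ask whether 10 µM still saturates when uptake is running. Assuming simple binding with a midpoint of 130 nM, vector cells are about 88% activated at 1 µM and 99% at 10 µM, giving a ratio of 0.90. If uptake lowered local dopamine fivefold at both doses, activation would be roughly 61% and 94%, giving 0.65. The measured difference would be about 25 points against a true 28. Even that probably overstates the error, because the transporter approaches saturation at 10 µM and removes a smaller proportion there.

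I therefore expect the group difference to track the true uptake-driven fall closely, with at most a slight underestimate. It represents the average across the well's sensors, including those on untransfected cells. Because 1 µM lies high on the binding curve, the fall may be modest despite considerable dopamine removal, but it is a fair measure of fractional activation.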